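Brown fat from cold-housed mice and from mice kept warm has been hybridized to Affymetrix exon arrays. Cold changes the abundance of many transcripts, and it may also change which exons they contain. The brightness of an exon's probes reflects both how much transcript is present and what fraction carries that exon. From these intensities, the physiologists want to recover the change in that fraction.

Let d be the true log2 expression change and s the inclusion change. Approximately, the exon estimate changes by ΔE = a(d + s) and the gene estimate by ΔG = bd, where a and b describe each summary's responsiveness. The splicing index is therefore

SI = ΔE − ΔG = as + (a − b)d.

Expression cancels only when a = b. With PLIER exons and IterPLIER genes, b tends to exceed a, so even when s = 0, induced genes show skipping and repressed genes show inclusion. Summarize both levels with RMA to match their responses, then confirm that SI is nearly uncorrelated with ΔG.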